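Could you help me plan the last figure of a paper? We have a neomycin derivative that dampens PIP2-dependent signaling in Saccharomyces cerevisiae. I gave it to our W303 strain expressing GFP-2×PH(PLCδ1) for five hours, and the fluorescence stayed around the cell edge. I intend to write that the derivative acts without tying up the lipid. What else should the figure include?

Images like yours can arise even when a drug does bind PIP2. At normal lipid levels the tandem PH probe holds on, probably because it outcompetes the drug. That explanation is inferred from neomycin alone, but you should test cells with less PIP2 before writing your sentence.

Build the figure around partial depletion by galactose-inducible p110α, which consumes PIP2. Avoid kanMX strains, since the marker confers neomycin resistance.

For the first panel, move raffinose cultures carrying myristoylated or kinase-dead p110α into 2% galactose for five hours, each with and without derivative. Tune induction until active enzyme alone gives intermediate labeling. CAAX-anchored p110α depletes too far. Count over 100 cells per condition in three or more experiments, and ask whether the drug removes more labeling in the active strain.

For the second, spot probe-free strains carrying soluble or kinase-dead p110α on galactose plates with and without a tolerated dose. Look for selective inhibition of the active strain.

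If both panels are positive, report reduced PIP2 availability. Measure total PIP2 before calling it sequestration.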